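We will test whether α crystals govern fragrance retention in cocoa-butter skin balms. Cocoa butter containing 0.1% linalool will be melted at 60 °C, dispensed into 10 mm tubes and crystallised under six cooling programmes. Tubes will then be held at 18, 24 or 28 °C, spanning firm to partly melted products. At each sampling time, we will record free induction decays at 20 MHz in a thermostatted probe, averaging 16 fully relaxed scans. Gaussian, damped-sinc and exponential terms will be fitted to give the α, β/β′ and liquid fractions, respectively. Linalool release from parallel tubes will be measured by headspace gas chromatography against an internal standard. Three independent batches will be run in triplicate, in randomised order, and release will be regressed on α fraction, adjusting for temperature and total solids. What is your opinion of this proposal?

The regression depends on the Gaussian amplitude meaning the same thing in every tube, so let's examine what produces it. A free induction decay reports proton mobility and dipolar coupling. Ordered β and β′ crystals give a fast decay with an oscillation, the more mobile α packing gives a smoother decay, and liquid decays slowly. The proposed fit therefore has a physical basis. Fully relaxed scans avoid unequal saturation, the thermostatted probe limits melting during measurement, and 0.1% linalool contributes negligible signal.

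However, α is not the only possible source of a smooth decay. Disordered crystal surfaces and partly mobile material can produce one too, and the oscillating shape itself changes as crystals warm. The fit will put some of that signal into the Gaussian term. Now consider our temperatures. Cocoa butter's α form melts at roughly the low twenties Celsius, and at 18 °C it tends to convert to β′ within roughly minutes to hours. At 28 °C, and probably at 24 °C, we expect essentially none, yet the fit could still report a convincing α fraction.

Would adjusting for temperature and total solids remove that error? It would only help if the error followed those variables alone. Our cooling programmes also change crystal size and disorder at the same temperature and solids content, and those features can influence linalool diffusion. We could obtain a reproducible association between release and supposed α without any α being present. The internal standard improves the release measurement but cannot correct this assignment.

I think the proposal carries a substantial risk of attributing retention to the wrong structure, and I am fairly confident of that. We should first check the Gaussian fraction against temperature-controlled X-ray diffraction on matched samples, including partly melted ones without α. We should then restrict the α regression to conditions where diffraction confirms it survives through the release measurement, moving colder or earlier if necessary. If it never persists, it is unlikely to govern retention directly.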